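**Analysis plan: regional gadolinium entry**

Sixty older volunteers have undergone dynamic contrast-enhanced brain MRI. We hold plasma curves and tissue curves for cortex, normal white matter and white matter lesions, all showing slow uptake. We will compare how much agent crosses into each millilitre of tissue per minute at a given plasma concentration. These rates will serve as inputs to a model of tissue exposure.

The outcome will be the unadjusted Patlak slope. We will exclude lesion voxels with cerebrospinal fluid probability above 0.05, average the curves within regions, and estimate one slope (PS) per region and volunteer. After checking fit quality, we will run `mmrm(PS ~ region + us(region | id), data = d)` and report regional means and contrasts with 95% confidence intervals.

Slope comparisons become misleading when they are read as differences in wall permeability, since vessel surface also contributes. Such questions call for contrasts both with and without plasma volume as a covariate. Even then, a lost difference cannot establish a sound barrier, as lesions with fewer, broader vessels carry more plasma relative to their surface.

Our exposure model requires entry per millilitre of tissue, which is what the slope already measures. Agent counts equally whether it arrives through more wall or leakier wall, and adjustment would remove part of the quantity we need. Because regional findings vary among laboratories, we will check the ordering in our own estimates and describe them as leakage per tissue volume.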